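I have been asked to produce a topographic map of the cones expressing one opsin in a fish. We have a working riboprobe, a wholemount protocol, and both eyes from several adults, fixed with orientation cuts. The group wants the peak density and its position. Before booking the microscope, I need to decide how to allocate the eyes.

My first impulse is to hybridize everything and count what glows. But that treatment is harsh and seems to detach photoreceptors in patches. I could get beautifully stained survivors and a peak that is both too low and in the wrong place. Extra counting frames would not bring those cells back.

So one eye from each animal stays out of the hybridization, and that eye supplies my numbers. Its partner tells me which cone type expresses the opsin, from fluorescence and brightfield views of intact areas throughout the retina.

If the label fills a recognizable type, I will count that type by morphology at about 200 systematic random sites in the unhybridized mount, divide by frame area, and smooth. A double cone with one positive member counts once.

The evidence for this loss is limited and offers no standard correction, so I will compare the two eyes regionally. Should the opsin mark only some of a set of lookalike cones, I will have to map the label in several fish and flag the densities as probably low.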